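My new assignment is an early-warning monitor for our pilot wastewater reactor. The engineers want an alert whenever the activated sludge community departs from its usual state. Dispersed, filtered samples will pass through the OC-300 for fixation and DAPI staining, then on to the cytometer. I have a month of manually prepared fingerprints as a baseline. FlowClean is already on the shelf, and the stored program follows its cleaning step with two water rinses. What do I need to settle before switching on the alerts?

Sludge is sticky, so my instinct is to use the cleaner at full strength. I should resist that. It offers little more cell removal than plain water, and both full strength and 10% can warp DAPI fingerprints, presumably because some survives rinsing and reaches the incubating cells. Against a manual baseline, my own wash could trigger the alarm.

I'll begin at 1%, with 20 mL FlowClean in 1,980 mL ultrapure water, covering every wetted part after each measurement and keeping the double ultrapure rinse.

Experience with this dilution covers only a few species, so sludge needs its own validation. I'll put roughly ten alternating sludge and water pairs through the whole workflow and take 100 times each blank's concentration over the preceding sludge concentration. Around 1–4% is my planning figure, though sludge could be worse, and 0.1% would be wishful. I'll also split a fixed sample among manual preparation, water-only washing and the dilute wash. I want the least cleaner that brings carryover near its minimum while leaving patterns within replicate scatter. Any population at a few percent of its previous concentration gets flagged as possible carryover.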